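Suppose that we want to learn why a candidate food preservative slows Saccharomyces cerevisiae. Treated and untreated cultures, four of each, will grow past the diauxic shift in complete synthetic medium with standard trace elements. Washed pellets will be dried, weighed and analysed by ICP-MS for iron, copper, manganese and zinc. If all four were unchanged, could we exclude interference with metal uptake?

A smaller harvest from treated cultures is no obstacle, because every pellet is weighed. The weakness lies in inferring normal acquisition from normal content. Living things may defend their levels of essential substances, so that trouble shows only in substances they can afford to ignore.

Every metal on this list is essential. If the preservative impaired iron import, all four might stay level, and we would dismiss the right explanation. Genetic loss of high-affinity iron uptake can give just that picture while raising molybdenum, which yeast does not need. The rise is unexplained, and the profile has limited support.

Interference therefore cannot be excluded. Measure Mo and potassium too, confirming that Mo responds in a FET3 deletion and iron-limited wild type. High Mo, low Fe or low Cu should prompt a test of whether extra iron or copper restores growth and the profile. Check growth on glycerol as well, since mitochondrial damage is the main alternative, especially if K and Mn fall.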